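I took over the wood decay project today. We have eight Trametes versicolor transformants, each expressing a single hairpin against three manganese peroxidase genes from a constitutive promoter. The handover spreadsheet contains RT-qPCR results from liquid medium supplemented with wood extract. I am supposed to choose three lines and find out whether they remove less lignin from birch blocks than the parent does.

What I need to know is which genes are down inside birch, and the spreadsheet cannot tell me. Silencing can shift with growth conditions even under a constitutive promoter. A target suppressed in extract might recover in wood, or overshoot the parent. The evidence is limited and comes from fungal pathogens, so I will check directly.

First I will follow the parent in blocks to find early and established stages covering each gene's induction. Then all eight lines, the parent and an empty-vector control go onto birch, with at least three blocks per harvest.

I need separate assays for every target and untargeted paralog, with primers outside the hairpin. Target Cq minus the mean of stable fungal references gives ΔCq. Subtracting the parent's ΔCq from blocks of equal age gives ΔΔCq, and expression is 2^(−ΔΔCq) if efficiencies are near 100%.

Only then will I choose, gene by gene. A target that always escapes means a new construct or a narrower claim. During the decay test I will recheck RNA, assay peroxidase activity and require agreement between lines.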